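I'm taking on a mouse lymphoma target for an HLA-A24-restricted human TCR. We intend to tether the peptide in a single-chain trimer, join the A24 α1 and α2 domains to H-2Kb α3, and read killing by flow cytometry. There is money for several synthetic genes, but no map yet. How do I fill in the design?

Splicing domains across species takes me outside the setting where the usual recipes were proved. A protein can lose activity in a new combination even when every piece has a good history. Here that would mean surviving lymphoma cells and an undeserved verdict against the TCR.

The related HLA-A2/H-2Kb trimer can be entirely inactive with mouse β2m plus Y84A or a disulfide trap, for reasons nobody has established. Its best-supported version combines human β2m, native Y84 and H74L, with the credit among them unassigned. For A24 that is only a warning, and I can't assume that a substitution at 74 transfers between alleles.

I'll start with human β2m and an unmodified groove, and order variants changing β2m species and position 84 separately. After confirming the T cells on peptide-pulsed cells with untethered heavy chain, I'll choose whichever construct gives the clearest killing over its irrelevant-epitope control.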